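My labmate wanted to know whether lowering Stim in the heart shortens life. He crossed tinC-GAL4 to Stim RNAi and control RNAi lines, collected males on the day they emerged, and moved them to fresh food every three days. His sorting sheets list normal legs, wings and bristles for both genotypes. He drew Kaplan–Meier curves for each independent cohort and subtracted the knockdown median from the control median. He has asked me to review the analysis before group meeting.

A lifespan gap reflects every tissue a driver affects, so attributing it to the heart depends on where the driver acts. With 4xhand-GAL4, Stim or Orai knockdown also damages wings, probably because hand is expressed in the wing hearts. That can enlarge the apparent cardiac deficit roughly 2.5-fold, and it calls for removing wings from knockdown and control flies on the day of eclosion.

Here the driver is tinC-GAL4, which spares the wings, and the sorting sheets agree. Neither genotype carries that extra hazard, so comparing intact flies is appropriate. Clipping would add handling without removing a bias, and no correction factor applies.

He should go ahead with the analysis as it stands. For each cohort, he should show both survival curves and the control median minus the knockdown median, then summarize the deficit with its uncertainty across cohorts. Counting age from each fly's emergence already accommodates any developmental delay. As in any cardiac survival study, contractility measurements would help connect a difference in lifespan to heart function.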